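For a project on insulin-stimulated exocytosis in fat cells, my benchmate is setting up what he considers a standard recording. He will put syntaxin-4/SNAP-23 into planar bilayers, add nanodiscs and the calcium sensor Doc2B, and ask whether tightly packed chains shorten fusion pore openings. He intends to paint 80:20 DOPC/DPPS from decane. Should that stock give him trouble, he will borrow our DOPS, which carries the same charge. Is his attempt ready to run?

The dipalmitoyl chains undermine both his plan and his fallback. DPPS does not dissolve in decane, as practical experience, though no solubility measurement, shows. Borrowing DOPS removes the packing he wants to study. In cholesterol-free membranes, DPPS largely blocks penetration and pore stabilization by synaptotagmin-1, whereas synaptotagmin-7 works with either lipid, so he cannot assume Doc2B is indifferent.

Drying from water works with syntaxin-1A/SNAP-25B and is the starting point for his SNARE pair, where it is untested. He should suspend the lipids in pure water at 30 mM, mix 5 µl with 1 µl of t-SNARE liposomes, and spread this over the aperture. After 60 minutes lying horizontally under vacuum, the cup is mounted straight away. He then adds trans buffer, presses firmly on the cup to open the hole, fills the cis chamber, and reseals using plain decane on a brush.

He should keep DPPS and prepare it alongside an identically dried DOPC/DOPS control, using the control for his first Doc2B recordings.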